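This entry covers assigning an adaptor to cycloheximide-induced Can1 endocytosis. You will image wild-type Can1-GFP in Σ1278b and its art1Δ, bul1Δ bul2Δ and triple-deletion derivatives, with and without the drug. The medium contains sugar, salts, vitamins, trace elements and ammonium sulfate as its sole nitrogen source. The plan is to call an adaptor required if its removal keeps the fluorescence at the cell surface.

1. Keep this medium. Proline may conceal the Bul1/2 requirement, and Can1 substrates can bring in Art1, but these cultures receive ammonium and no amino acids.
2. Treat with 50 µg/mL cycloheximide for three hours, imaging untreated partners so that you can attribute changes to the drug.
3. Read the deletions at face value, because this medium reveals the dependence. Expect vacuolar fluorescence in wild-type and art1Δ cells, and surface fluorescence in the other two strains.
4. Record that pattern as Bul1/2 required and Art1 dispensable on ammonium without Can1 substrates.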